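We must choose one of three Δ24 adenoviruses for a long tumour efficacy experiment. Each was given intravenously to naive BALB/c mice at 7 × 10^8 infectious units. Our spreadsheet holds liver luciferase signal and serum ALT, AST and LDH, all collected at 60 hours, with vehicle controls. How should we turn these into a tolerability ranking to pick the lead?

Every serum value comes from 60 hours, when an early injury could already have resolved. Consider how a reading arises:

Enzyme level = baseline + uncleared early release + uncleared late release.

The early term tracks capsid-associated death of Kupffer cells, the resident liver macrophages. It can be evident at 12 hours and gone two days later. The late term is linked to hepatic viral gene expression and can be very large at 48–72 hours. One reading cannot determine both terms, and luciferase cannot supply the missing one, because it reports expression.

A ranking therefore needs a new cohort, bled at both 12 and 60 hours. Record particle doses, since matched infectious units can conceal unequal capsid loads. At each time, compare all three enzymes by one-way ANOVA, using Dunnett's test against vehicle or Tukey's between candidates. Favour a lead that does well in both windows, with weights and clinical signs in agreement.

The late term is negligible for some Δ24 vectors in BALB/c mice, but that evidence is thin and findings vary between labs. Check yours first by sampling at 6, 12, 24, 48 and 72 hours.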